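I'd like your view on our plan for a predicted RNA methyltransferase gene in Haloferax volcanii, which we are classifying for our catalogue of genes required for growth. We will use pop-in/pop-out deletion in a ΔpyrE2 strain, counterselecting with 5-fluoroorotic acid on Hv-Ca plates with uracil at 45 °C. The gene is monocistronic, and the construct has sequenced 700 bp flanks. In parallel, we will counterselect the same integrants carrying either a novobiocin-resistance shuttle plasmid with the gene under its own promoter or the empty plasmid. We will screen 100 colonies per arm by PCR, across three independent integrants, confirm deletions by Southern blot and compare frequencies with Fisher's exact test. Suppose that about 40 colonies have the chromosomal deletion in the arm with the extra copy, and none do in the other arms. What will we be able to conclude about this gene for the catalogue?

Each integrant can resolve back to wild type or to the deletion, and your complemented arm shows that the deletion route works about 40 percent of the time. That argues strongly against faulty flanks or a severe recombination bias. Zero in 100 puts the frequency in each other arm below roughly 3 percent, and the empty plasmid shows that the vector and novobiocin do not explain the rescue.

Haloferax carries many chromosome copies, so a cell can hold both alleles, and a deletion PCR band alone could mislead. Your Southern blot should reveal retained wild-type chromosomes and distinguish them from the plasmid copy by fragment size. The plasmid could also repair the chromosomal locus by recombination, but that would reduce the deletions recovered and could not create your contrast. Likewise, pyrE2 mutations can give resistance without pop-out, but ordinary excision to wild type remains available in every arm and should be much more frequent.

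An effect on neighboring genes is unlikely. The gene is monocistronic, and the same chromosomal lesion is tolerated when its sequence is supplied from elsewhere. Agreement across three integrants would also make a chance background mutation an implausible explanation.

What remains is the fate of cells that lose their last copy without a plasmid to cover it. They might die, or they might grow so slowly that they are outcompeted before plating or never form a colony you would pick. But might they also grow perfectly well once established? Your screen only counts cells that have segregated the deletion and come through 5-fluoroorotic acid. If the extra copy merely helps them through that passage, a dispensable gene could give the same 40 against zero. Fisher's test would show that recovery differs without telling you why.

I would therefore record that result as consistent with a growth requirement and leave the gene unclassified until you have tried taking the plasmid copy away. Transform a confirmed deletion strain with an empty vector bearing the same replicon and a different marker, such as pyrE2, alongside an equal amount of that vector carrying the gene. Select only for the incoming marker at 45 °C and screen for loss of novobiocin resistance. Allow time for slow colonies, and check by Southern blot that candidate nulls retain no intact copy.

If both vectors replace the resident plasmid about equally well, the gene is dispensable under those conditions. If only the vector carrying the gene does, you have good grounds to list it.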